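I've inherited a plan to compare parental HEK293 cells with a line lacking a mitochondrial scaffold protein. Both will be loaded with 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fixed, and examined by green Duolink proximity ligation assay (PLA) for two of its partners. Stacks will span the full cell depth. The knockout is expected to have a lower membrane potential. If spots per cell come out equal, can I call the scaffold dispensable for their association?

I needn't fear missing spots above or below focus, because the stacks cover whole cells.

I'm less comfortable that an accessory stain enters the counted samples, and enters the two groups to different degrees. If such a stain subtracts signal, unequal exposure could erase a real difference as easily as invent one.

This MitoTracker can reduce detected PLA spots, and the parental cells, with their higher potential, should take up more. If the loss follows uptake, their count could sink toward that of a knockout with truly fewer associations. I can't be sure it does, as the cause is unknown, but equal counts wouldn't justify calling the scaffold dispensable.

So I'll seed two sets of each line for every experiment. The counting set and its negative controls will get no MitoTracker. The other set will be loaded as planned, go through PLA at the same time, and serve for single-plane localization. Given the difference in potential, I'll measure mitochondrial content by immunofluorescence on extra coverslips, and base my conclusion on dye-free counts, both per cell and relative to that content.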